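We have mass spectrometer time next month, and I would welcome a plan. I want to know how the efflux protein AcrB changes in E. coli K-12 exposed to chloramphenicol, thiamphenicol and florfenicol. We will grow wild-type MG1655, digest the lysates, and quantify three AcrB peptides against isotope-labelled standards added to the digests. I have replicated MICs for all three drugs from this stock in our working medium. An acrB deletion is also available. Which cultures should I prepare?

Prepare an ordinary dose series in MG1655, using the MICs you already have.

The time to do more is when a resistance protein has been tagged for detection. A tag may impair protection unevenly, even among close analogues, so parent, tagged and knockout strains must be compared on every drug before doses are chosen. In your experiment, the only labels are on standards added after the cells are lysed. The cells make native AcrB, and each MIC belongs to the strain being sampled. There is no tagging cost to measure.

1. For each drug, choose several concentrations from about 1% to half of its MIC. Include an untreated culture, and keep the solvent concentration equal throughout.

2. Record pilot growth curves in the vessels you will harvest from. These drugs inhibit translation, so note which doses slow growth and interpret protein changes there with that in mind.

3. Grow at least three independent starter cultures. Split each across the conditions in early exponential phase, then harvest after a fixed exposure, before the controls leave exponential growth.

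4. Use an extraction suitable for membrane proteins, digest equal amounts of total protein, and add the same amount of standard to every digest.

5. Confirm that the peptide signals fall within the linear range. One untreated sample of the deletion is a useful check for interfering peaks, but you do not need its MICs.

6. Randomise the injection order and run a pooled sample periodically to detect drift.

7. Calculate the light-to-heavy ratio for each peptide and divide it by that of the matched untreated culture. Check that the three peptides agree before combining them.

Plot fold change against concentration for each drug, with the variation between cultures and the growth rates alongside. You can read those curves directly as the response of the native protein.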